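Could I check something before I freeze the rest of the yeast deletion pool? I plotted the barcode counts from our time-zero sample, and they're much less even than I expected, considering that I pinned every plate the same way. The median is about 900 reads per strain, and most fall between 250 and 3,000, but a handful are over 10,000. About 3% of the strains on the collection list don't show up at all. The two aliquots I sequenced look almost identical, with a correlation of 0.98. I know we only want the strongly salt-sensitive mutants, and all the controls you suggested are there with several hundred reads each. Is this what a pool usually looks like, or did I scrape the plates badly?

That's what a good pool looks like, so go ahead and freeze the rest. A roughly tenfold spread with a few very abundant strains is normal, because deletion strains make different-sized colonies and their barcodes amplify unequally. Missing 3% is also ordinary, usually reflecting very slow growers or barcodes that differ from the listed sequence.

Each strain is compared with its own abundance in the control, so the unevenness largely cancels out. Your aliquots agree, and several hundred reads is plenty to detect strong salt sensitivity.

From here, I would do the following:

1. Freeze single-use aliquots in 15% glycerol at minus 80 °C, mixing as you dispense because yeast settles quickly.
2. Carry at least 1,000 cells per strain through each inoculation and transfer, or about 5 million cells for the whole collection, so rarer strains aren't lost by chance.
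3. Grow three replicates with salt and three without for the same number of generations, around five to ten, to separate salt sensitivity from ordinary slow growth.
4. Exclude strains with fewer than about 50 time-zero reads, since their ratios will be noisy.

It's worth sorting the missing strains by source plate, which would reveal a skipped plate. If any matter to your question, you can test them individually with spot assays.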